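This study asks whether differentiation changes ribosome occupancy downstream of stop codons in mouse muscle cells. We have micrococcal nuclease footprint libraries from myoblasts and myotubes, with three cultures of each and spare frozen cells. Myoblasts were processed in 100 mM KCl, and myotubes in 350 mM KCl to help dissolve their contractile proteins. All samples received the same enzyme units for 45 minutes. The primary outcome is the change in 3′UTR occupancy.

The existing libraries will not be used to infer a differentiation effect, because salt is part of the digestion conditions. Footprints in 3′UTRs withstand high salt but are readily digested away, so the myotube buffer alone could raise their share. It cannot be assumed to have washed out background.

We will first split lysate from each cell state between 100 and 350 mM KCl and titrate nuclease in both. This check is necessary because support is limited and findings vary between laboratories. Digestion will be assessed from sucrose gradients, footprint lengths and the 18S rRNA read share. A salt effect that disappears at matched digestion will be provisionally attributed to enzyme activity.

The primary comparison will use new libraries prepared in one buffer at matched digestion. The outcome will be 3′UTR reads divided by all mRNA reads. For genes with at least 100 reads, we will account for 3′UTR length divided by transcript length before proposing regulation. Remaining differences will be reported as footprint occupancy, without implying translation.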